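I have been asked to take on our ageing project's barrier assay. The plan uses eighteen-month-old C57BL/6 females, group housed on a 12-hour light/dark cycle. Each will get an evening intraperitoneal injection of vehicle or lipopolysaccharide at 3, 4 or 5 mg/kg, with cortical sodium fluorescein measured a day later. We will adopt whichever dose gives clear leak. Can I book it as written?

All three treatment arms vary the same thing, the size of one hit. A series like that only finds a working dose if the response arrives before serious harm does. Otherwise, finer spacing just uses more animals.

In young males, one evening injection can give hardly any leak at 3 mg/kg and leak with deaths at 5. My whole series sits across that gap. I could spend mice that took eighteen months to raise and wrongly decide that the assay is unusable. I can only suspect this for old females, and even the results in young mice vary by lab.

So I want to test repetition before booking. The schedule that can give young males steady leak with negligible mortality is 2 mg/kg intraperitoneally, an hour after lights-off, two days running. Since nobody knows why it works, I can't assume it transfers, and old mice may need less. I'll agree a starting dose and humane endpoints with the vet, treat a few on two evenings alongside vehicle controls, and check survival and fluorescein uptake 24 hours after the second injection.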